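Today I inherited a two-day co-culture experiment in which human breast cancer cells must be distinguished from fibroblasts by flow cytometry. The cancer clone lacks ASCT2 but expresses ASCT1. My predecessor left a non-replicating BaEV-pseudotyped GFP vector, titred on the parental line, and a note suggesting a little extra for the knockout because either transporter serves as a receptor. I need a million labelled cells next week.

I will switch to a tracking dye, which should last two days, or to a VSV-G vector if we need permanent labelling. Human ASCT1 supports strong cell fusion but very poor BaEV vector entry, so losing ASCT2 could cut the effective titre a thousandfold. A little extra vector cannot cover that. The exact penalty is uncertain, so before using this stock I would measure the background-subtracted positive fraction f on this clone and calculate sorter input as yield ÷ (f × recovery). At 0.1% positive and 50% recovery, I would need two billion cells.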